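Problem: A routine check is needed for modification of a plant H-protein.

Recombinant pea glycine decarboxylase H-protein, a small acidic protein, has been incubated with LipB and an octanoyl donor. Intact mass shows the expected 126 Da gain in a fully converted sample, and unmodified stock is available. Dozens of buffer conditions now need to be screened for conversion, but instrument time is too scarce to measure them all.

Action: Include ordinary SDS-PAGE among the candidate readouts. Rejecting it because the mass changes by only about 1% is unsafe, as small acidic proteins take up SDS poorly and migrate anomalously. His-tagged E. coli GcvH, the bacterial counterpart, runs visibly lower when octanoylated, and its two forms are more distinct on 12% SDS gels than on 12% native gels.

The cause is unproven, so the pea protein may behave differently. Load the unmodified stock, the verified product and a mixture on both gel types, varying the amount and run length. Higher-percentage native gels may also be worth trying. Choose whichever splits the mixture cleanly, and let the standards identify the product, even if it appears smaller.

If SDS-PAGE works, stop the screening reactions in SDS loading buffer to 1× and include a no-enzyme lane. Estimate conversion as product / (product + apo), calibrated against known ratios. With E. coli octanoyl-ACP as donor, also run the donor alone, since ACP appears near 18 kDa. If neither gel resolves the standards, try reversed-phase HPLC.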